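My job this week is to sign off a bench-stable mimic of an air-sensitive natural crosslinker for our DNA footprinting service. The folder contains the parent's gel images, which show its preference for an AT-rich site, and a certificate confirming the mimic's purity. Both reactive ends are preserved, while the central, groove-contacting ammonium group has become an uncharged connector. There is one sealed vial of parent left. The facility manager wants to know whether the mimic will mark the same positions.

That missing ammonium group touched the DNA. I should ask what it did at each kind of site. At AT pairs it probably supplied attraction, and at GC pairs it probably collided with guanine's amino group. Taking it away lowers one yield and raises the other, and nothing makes them stop at a tie. The mimic might hardly touch our standard duplex. There is little precedent, so I need to measure this.

I'll order the standard and matched variants, each holding just one site, with single and double GC swaps at the middle, reacting and neighboring pairs. Both reagents get the whole set at identical pH. A pilot will find each one's favorite duplex and an exposure short of saturating it. My denaturing gel readout will be crosslinked intensity over the total of both bands, ranked per reagent.

Afterward I'll depurinate with heat, cleave with piperidine and identify the fragments, even for samples lacking a crosslink band. I'll also check the intact adduct's mass. I sign only if the mimic favors, rejects and modifies the same sites.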